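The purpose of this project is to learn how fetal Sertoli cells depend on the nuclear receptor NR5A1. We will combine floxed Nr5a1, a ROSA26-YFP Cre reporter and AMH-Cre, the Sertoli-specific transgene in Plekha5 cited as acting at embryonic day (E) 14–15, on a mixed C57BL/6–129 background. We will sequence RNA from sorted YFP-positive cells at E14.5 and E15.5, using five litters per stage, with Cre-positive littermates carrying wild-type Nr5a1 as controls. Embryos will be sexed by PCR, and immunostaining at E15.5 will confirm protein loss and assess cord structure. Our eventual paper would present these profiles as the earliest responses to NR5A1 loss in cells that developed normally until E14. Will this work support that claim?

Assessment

Each profile will describe cells that are YFP-positive and still recoverable at E14.5 or E15.5. YFP marks recombination permanently, so it shows that Cre acted without showing when. Immunostaining at E15.5 likewise establishes only that the protein has gone by then. Normal development until E14 rests entirely on the cited timing of the transgene.

Several other concerns are modest. Cre-positive littermates control for Cre toxicity and the Plekha5 insertion, while five litters per stage help average out the mixed background. PCR sexing prevents a feminized mutant gonad from being misassigned. The reporter and Nr5a1 may not recombine in exactly the same cells, but this would mostly dilute differences, and the planned staining should reveal substantial escape.

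Timing is harder to dismiss. Endogenous Amh switches on in Sertoli cells at about E11.5 to E12.5, soon after they differentiate. A transgene driven by an AMH promoter could follow a similar schedule, and a cited window of activity need not be its onset. Even a little early Cre matters because excision is irreversible. If recombination begins near E12.5 and the protein decays within a day, cells collected at E14.5 will already have spent about a day without NR5A1, starting while the cords were still forming.

NR5A1 supports Sox9, Amh and Sertoli identity, so that interval could allow secondary transcriptional changes, altered fate or death of the most affected cells. The profiles would then describe established consequences in survivors. Neither sequencing stage nor the E15.5 histology could distinguish that history from a rapid response beginning at E14.

The work as planned will not support the claim, and earlier deletion seems a substantial risk, although findings on how early this line acts differ between labs, and the extent of early deletion in this cross is unknown. Before sequencing, stain mutant and control testes at E12.5, E13.5 and E14 for YFP, NR5A1 and a Sertoli marker, noting cord structure. Then set the first collection at the observed onset of protein loss, and let that date replace E14 in the paper.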